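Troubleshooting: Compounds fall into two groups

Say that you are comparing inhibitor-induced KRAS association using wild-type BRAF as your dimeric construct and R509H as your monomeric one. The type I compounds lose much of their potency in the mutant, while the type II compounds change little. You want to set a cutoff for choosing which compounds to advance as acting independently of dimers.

Most people would first rank the mutant-to-wild-type EC50 ratios, but those can mislead in both directions. R509H weakens representative type I binding to purified kinase domain about four- to sevenfold, while representative type II compounds bind normally and still dimerize it in cells.

For each compound, measure affinity for both proteins by tracer displacement, accounting for each protein's tracer Kd. Then run dimerization BRET at your response doses. Advance a compound as dimer-independent only when binding is preserved, induced dimers are absent and the response remains. Leave compounds that fail either control unclassified.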